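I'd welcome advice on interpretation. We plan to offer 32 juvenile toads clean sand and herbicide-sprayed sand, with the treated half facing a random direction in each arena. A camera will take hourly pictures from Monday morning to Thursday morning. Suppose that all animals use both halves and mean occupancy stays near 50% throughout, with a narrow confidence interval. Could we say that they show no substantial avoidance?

The usual objection is a pull towards one side of the room, but random orientation deals with that. You would also be inferring absence from a limited period of watching, which misleads when subjects respond only after the observer has quit. Toads watched for just an hour can seem indifferent to a spray that they shun over a day.

Your design has no such early cutoff. It spans three days, triple the period that reveals avoidance of other formulations, and you're supposing no drift. Hourly pictures estimate mean occupancy well. So yes, analyse it as planned and report no substantial avoidance under these arena conditions, with your interval.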